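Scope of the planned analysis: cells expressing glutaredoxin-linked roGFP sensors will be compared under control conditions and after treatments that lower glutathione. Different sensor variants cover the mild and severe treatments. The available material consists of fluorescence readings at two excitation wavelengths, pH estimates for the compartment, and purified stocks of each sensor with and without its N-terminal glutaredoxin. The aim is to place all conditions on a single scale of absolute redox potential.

**Governing rule.** Every construct will be assigned its own midpoint. An N-terminal glutaredoxin can lower a roGFP's midpoint by roughly 5–13 mV. The argument that catalysts cannot change equilibria does not exclude this, because fusion modifies the protein being oxidized. Free-sensor values would bias our potentials toward oxidation, possibly by different amounts for different variants, so the error need not cancel across sensors.

**Sensor assignment.** Each condition will use a sensor with a midpoint within about 30 mV of its expected potential. Working values at pH 7.0 are −290 mV for GRX1-roGFP2 and −243 mV for GRX1-roGFP2-iL, against −278 and −238 mV for the free forms. These rest on sparse evidence, and the iL shift is no larger than its uncertainty, so our own titrations will take precedence.

**Titration.** Free and fused proteins will be incubated together in matched, separate wells for 2–3 hours in degassed pH 7.0 buffer. We will use reduced/oxidized DTT (−323 mV) for roGFP2 and dihydrolipoate/lipoate (−290 mV) for roGFP2-iL. Each well's potential equals that standard value plus 12.85 ln([oxidized]/[reduced]).

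**Signal conversion.** Background-corrected 405/488 nm ratios will become oxidized fractions through OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. The endpoints and k, the oxidized 488 nm intensity over the reduced one, will come from H₂O₂ and DTT treatments performed independently in vitro and in cells.

**Fitting.** Midpoints will be fitted with E = E°′ + 12.85 ln[OxD/(1 − OxD)], in mV at 25 °C. Free and fused curves will not be constrained to coincide, and a repeatable gap will be retained.

**Cellular values.** The same relation, with the fusion's E°′ and less 59.16 × (pH − 7) mV, will give each cellular potential. Readings near or beyond 10% or 90% oxidation will be repeated with an overlapping sensor. Each reported value will carry its construct, midpoint and pH.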